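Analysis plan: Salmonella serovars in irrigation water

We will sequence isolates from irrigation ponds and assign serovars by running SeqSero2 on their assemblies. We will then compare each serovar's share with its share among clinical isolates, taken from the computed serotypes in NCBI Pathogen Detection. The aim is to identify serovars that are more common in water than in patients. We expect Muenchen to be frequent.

The two sets of names would come from separate SeqSero2 runs. Local assembly typing reassigns around one in twenty of NCBI's Muenchen genomes, largely to Valdosta, so Valdosta could look enriched in water through processing alone. Whether other serovars shift is unknown, and we will check by tabulating stored against fresh calls. Discordant genomes will undergo read typing, mixture screening, and antigen gene and genome tree comparisons with references before any relabelling. We will retype the clinical assemblies with the pond pipeline and calculate both sets of shares from those calls.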